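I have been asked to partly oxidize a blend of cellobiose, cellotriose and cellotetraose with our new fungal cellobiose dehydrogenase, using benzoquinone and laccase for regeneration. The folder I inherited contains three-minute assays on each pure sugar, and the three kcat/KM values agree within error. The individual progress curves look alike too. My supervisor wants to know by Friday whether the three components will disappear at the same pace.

I should run the blend itself and follow all three sugars and all three acids. Nothing in this folder made the sugars compete, and longer chains can go first even when their individual constants and curves match. The evidence for that is thin and the cause unknown, so I won't assume it of our enzyme either.

I'll set up triplicates with 5 mM of each sugar and our actual benzoquinone and laccase system. Single-sugar controls get a third as much of both enzymes, which keeps enzyme per reducing end constant. Timing matters, because finished reactions all look equal. I'll try 1, 3, 7 and 24 hours and adjust after a pilot.

Hydrophilic interaction chromatography, calibrated for each compound, will give me the fractions converted, f. Then I can compare ln(1 − fA)/ln(1 − fB) with each pair's kcat/KM ratio, allowing for error in both. I also need sugar plus acid to stay constant at each length, or a stray hydrolase could fool me.

If Friday comes first, I'll say that the individual efficiencies are similar, but longer chains may still be consumed sooner.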